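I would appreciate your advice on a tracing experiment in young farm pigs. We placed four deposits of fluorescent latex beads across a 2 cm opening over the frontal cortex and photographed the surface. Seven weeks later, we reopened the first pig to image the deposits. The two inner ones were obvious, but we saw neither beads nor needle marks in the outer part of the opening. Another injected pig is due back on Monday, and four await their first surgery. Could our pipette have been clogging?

Deposits can go missing on one side when an opening no longer overlies the tissue that was injected. A growing pig's skull remodels while its brain tilts relative to the bone. In young Yucatan minipigs, this hides lateral cortex within about one to three and a half months and spares the medial side. Your pattern fits, although the evidence is qualitative and the direction needs confirming for your breed and site. A new pipette would not fix it.

On Monday, orient yourself by matching vessels to the original photograph. If the whole field is opaque, look for a new membrane beneath any implanted disk, remove it, and replace the disk. Image the inner deposits first. Then follow the vessels belonging to each missing deposit to the rim, extend the hole laterally, resecure any disk, and check fluorescence. Beads under the old rim settle the question. If the correct cortex is exposed and empty, investigate delivery.

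For the remaining four pigs, change the first surgery.

1. Gain working space with a 30–45 degree head-up tilt and an end-tidal CO2 of 33–35 mmHg.
2. Ease a flat, transparent silicone disk 5–10 mm under the dural edges so that adhesions will not tear the cortex later. Fix it to the dura with glue, since stitches tear out.
3. Provided Monday confirms the direction, inject through the disk into the medial half only, separating deposits from front to back. This matters most. Keep clear of the sagittal sinus and its veins, and leave objective clearance. For a fixed target, move the hole so that the target sits medially.
4. Photograph the vessels and record each deposit's distance from the rim. Repeat this at reopening to learn your offset.
5. Insert a separate rigid polypropylene ring against ingrowth, and close the skin completely, because pigs rub anything exposed.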